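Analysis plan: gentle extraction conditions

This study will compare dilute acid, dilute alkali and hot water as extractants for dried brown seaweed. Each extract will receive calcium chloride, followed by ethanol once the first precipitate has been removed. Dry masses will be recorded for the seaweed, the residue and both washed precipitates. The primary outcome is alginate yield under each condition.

Conditions will be ranked on measured sugars, because calcium pellets from mild extracts can be mostly non-alginate. Weight could inflate yield severalfold, although that estimate rests on little evidence.

Both precipitates will be hydrolysed alongside an alginate standard, since some alginate may stay dissolved until ethanol is added. Anion-exchange chromatography will give fucose, glucose, and mannuronic and guluronic acids. The two acids' recovery-corrected mass fractions, summed and multiplied by 0.907, define alginate content. Percentage yield will be 100 × precipitate mass × alginate content ÷ dry seaweed mass.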